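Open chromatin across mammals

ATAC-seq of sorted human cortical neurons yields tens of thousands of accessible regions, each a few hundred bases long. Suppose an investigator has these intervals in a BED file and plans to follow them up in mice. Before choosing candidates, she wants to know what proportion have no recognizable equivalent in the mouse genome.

Most people would run liftOver and count the failures. However, its chains omit regions that other alignment pipelines find, and looser settings cannot restore them. Run liftOver at minMatch 0.1, then query the same intervals against an independently built multispecies alignment, such as Ensembl EPO, accepting any with at least one base aligned to a mouse base. Count a region as non-alignable only when both fail. Even sources with identical mapping rates miss different regions. The count may fall by roughly half, but evidence for that size is limited, so measure it yourself.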